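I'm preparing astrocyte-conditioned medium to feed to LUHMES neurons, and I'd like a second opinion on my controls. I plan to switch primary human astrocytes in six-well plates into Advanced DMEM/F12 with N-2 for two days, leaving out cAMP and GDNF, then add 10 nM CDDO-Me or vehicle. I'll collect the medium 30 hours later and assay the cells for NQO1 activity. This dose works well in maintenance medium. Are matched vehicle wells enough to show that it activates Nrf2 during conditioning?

You also need vehicle wells in maintenance medium. Your conditioning medium can raise astrocytic Nrf2 even with no neurons, cAMP or GDNF present. In co-culture it can abolish the response to Keap1-directed drugs, so be prepared for a treated-to-vehicle ratio around 1 here too. Matched wells alone would not reveal why.

Run your exact density and schedule in three media: maintenance, your proposed medium and Neurobasal/B-27. Include vehicle and CDDO-Me in each, and keep NQO1 readings in the linear range. Express every vehicle value relative to maintenance vehicle, then every treated value relative to its own vehicle. An elevated baseline with little further induction suggests saturation. Nrf2 siRNA, compared with a non-targeting control, will show whether Nrf2 causes the elevation.

If it does, replace the base before altering supplements or adding plates. Choose one that keeps the baseline near maintenance levels and preserves induction. Neurobasal/B-27 is the leading option on modest evidence, so verify that your neurons differentiate properly in it before collecting large batches.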